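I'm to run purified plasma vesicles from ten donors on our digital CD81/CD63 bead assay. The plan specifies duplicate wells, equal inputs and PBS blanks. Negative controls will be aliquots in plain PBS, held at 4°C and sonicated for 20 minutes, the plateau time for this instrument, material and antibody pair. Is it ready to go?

Overheating the proteins is the obvious worry, but the aliquots stay at 4°C. What makes me pause is using breakage to abolish a signal, since detectors often respond just as well to remnants. For that to matter here, plenty of pieces would have to keep both markers. That is probably why Tween-20 can nearly triple the reading and make a valid assay look faulty.

Would this treatment leave me in that position? There is no detergent, and the sonication is long. About 20 minutes takes this kind of signal near background, probably because few pieces still carry both proteins. Sonicators vary, but our time is already matched to our instrument and material. I'll prepare the controls as specified and run the plate.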